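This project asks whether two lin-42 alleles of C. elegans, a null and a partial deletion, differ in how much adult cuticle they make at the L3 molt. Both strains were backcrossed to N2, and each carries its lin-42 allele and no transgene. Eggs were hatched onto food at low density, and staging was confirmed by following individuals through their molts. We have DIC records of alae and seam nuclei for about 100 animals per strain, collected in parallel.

We will compare the strains directly and report each frequency as the penetrance of that allele under our conditions.

Additional strains would be needed if the seam cells had been labeled with an integrated multicopy reporter. Some of these, including scm::gfp, can nearly eliminate precocious alae in a lin-42 null, so a marked strain has to be checked against its unmarked counterpart. Our animals carry no transgene, and both traits were read by DIC. The existing records are already the unmarked baseline, and no reporter control is required.

Each animal will be classed as having absent, partial or complete alae. For each allele, we will calculate the fraction with any alae and the fraction with complete alae, with 95% confidence intervals. Both are needed because alleles that affect similar proportions of animals can differ greatly in completeness. We will compare each fraction between alleles by Fisher's exact test. Our sample size estimates a fraction near one half to within about ten percentage points. Seam counts will be summarized per side.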